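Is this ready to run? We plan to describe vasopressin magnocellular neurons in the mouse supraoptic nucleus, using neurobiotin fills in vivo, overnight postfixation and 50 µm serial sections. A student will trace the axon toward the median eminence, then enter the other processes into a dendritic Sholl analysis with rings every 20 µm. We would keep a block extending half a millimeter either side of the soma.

Look at how a process gets into your Sholl analysis: it qualifies because some other process has already been called the axon. Sorting by exclusion is reliable only when you know how many things need excluding. Otherwise the extras are silently mislabeled, and the output looks perfectly normal.

In the rat paraventricular nucleus, vasopressin magnocellular neurons can send several axon-like processes from the soma and proximal dendrites. That rests on limited light microscopy, and for your species and nucleus it is only a suspicion. If it holds, though, your dendritic intersections will be too numerous, and trimming the block could discard the stretches that would expose the error.

Before running it, change the protocol so that every process is classified from its complete trajectory. Keep the whole forebrain. Have the student list and photograph all origins through focus at 100×, continuing after one axon turns up. An additional process is axon-like if it contains vGluT2, keeps a constant diameter over a long distance, or divides extensively into thin strings of beads. Do any fluorescence imaging before diaminobenzidine development. A fiber that stops at a myelinated tract may reappear, so look beyond it. Count independent origins, collaterals and doubtful short beaded processes separately, and run the Sholl analysis on the identified dendrites, with and without the doubtful group.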